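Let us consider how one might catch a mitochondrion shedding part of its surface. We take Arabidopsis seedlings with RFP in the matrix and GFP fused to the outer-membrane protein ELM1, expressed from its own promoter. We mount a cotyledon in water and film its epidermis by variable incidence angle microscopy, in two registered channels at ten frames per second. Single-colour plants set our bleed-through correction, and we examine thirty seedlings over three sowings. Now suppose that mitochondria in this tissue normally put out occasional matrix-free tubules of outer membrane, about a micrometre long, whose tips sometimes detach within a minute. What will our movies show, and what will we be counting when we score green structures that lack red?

My first question is whether such a tubule would be bright enough. At roughly 50–100 nm across, it would be narrower than my resolution of about 250 nm, but its micrometre length would span four resolution elements. Each would hold roughly 0.04–0.08 square micrometres of membrane, against perhaps 0.2 over the parent. With similar labelling density, I expect a line a fifth to a half as bright, which is workable with shallow illumination that suppresses chloroplast background.

Next I compare the clocks. A minute gives me 600 frames, ample for following extension and release. Streaming at a few micrometres per second moves a mitochondrion a few tenths of a micrometre per frame, so any delay between channels could make a green fringe. That fringe would be too short and would vanish when the organelle paused. Bleaching or drifting out of the illuminated layer will cost me some events, but faded RFP would turn whole mitochondria green, and a still-red parent gives me an internal check.

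Could the fusion itself make these shapes? A crowded membrane protein can bend membranes or aggregate, but to dominate my counts it would have to generate structures at least as often as the tissue does. Native-promoter expression makes that degree of excess unlikely, although it does not guarantee endogenous levels. Aggregates would also poorly mimic a tubule growing from a mitochondrial rim and releasing its tip. A second outer-membrane marker would strengthen the case, but I have no particular reason to expect disagreement.

I therefore expect red bodies with green outlines, occasionally extending faint green-only tubules about a micrometre long, whose tips sometimes leave as diffraction-limited spots. I will mainly be counting real matrix-free outer-membrane protrusions and their vesicles. Releases that I watch happen will be the firmest evidence, and their number will somewhat underestimate the total shedding.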